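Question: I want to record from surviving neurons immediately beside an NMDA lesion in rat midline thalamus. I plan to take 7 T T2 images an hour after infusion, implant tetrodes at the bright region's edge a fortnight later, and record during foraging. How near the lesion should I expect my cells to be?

Best answer: Your coordinates treat a temporary boundary as a lasting one. The disturbance around a fresh injury often covers more ground than the eventual loss. Since your bright edge probably marks oedema, the tetrodes may land farther out than intended, and normal firing there could wrongly suggest that bordering neurons are unaffected.

At one hour the signal is at its maximum, and distinguishes successful infusions from failures or vehicle, but encloses about five times the final volume. Individual ratios run from about 2 to 14, so no fixed inward offset will work. Use the scan to choose rats, record at several depths, and mark the sites. Then measure each site's distance from the NeuN border. Cresyl violet at low power can miss half the lesion, and more after months. Reports are mixed, so check scan edges against NeuN in pilot rats first.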